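An hour with crude liver membranes can erase the drug lomitapide's inhibition of a fat-synthesising enzyme. Other enzymes in the membranes possibly destroy the drug before the assay starts, so it looks weaker than it is.

Soluble endothelial lipase also changes while waiting. It loses activity at 37°C, and heparin, for unknown reasons, hastens a decline that can pass for inhibition. The mechanisms may differ, but both late readings misrepresent the starting material.

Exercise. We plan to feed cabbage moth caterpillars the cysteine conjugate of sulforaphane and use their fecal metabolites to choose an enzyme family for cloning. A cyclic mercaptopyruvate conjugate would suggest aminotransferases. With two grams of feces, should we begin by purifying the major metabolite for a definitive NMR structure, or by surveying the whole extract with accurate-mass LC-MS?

Solution. Purification, like those incubations, inserts hours before measurement, during which fragile compounds give way to their products. A revealing intermediate could vanish as the drug's effect does, leaving an inflated product that misdirects the cloning.

In a beetle, the mercaptopyruvate conjugate forms spontaneously during purification from a 4-amino analogue retaining the cysteine nitrogen, so isolating it does not prove transamination. Suspect this in caterpillars and choose the survey. Inject fresh crude extract beside a conjugate-free diet control, searching 0.984 Da below the expected product. Then feed conjugate made with [¹³C₃,¹⁵N]cysteine. A four-dalton gain in the lighter compound would favour enzymes that oxidise the amino group.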